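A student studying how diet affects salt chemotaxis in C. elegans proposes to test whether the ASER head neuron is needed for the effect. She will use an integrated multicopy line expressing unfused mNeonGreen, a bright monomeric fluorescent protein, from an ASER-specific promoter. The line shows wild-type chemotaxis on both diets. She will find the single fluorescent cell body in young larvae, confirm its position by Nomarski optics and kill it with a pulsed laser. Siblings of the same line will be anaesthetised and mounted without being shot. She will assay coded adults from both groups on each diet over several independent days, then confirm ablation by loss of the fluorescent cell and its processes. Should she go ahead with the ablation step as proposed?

My first question is whether the marker could mislead her before she fires. A multicopy array can compete for transcription factors, and heavy expression can burden a neuron, so ASER might be abnormal from the outset. But this line shows wild-type chemotaxis on both diets, and her controls carry the same array. Integration also largely removes the mosaicism that could make a living cell look absent. I can let the strain go.

Could she bleach the cell and mistake that for killing it? Immediately after the shot she could, but she checks in adults, days later. A surviving neuron should have made fresh protein by then, and unfused mNeonGreen should spread through its cell body and processes. An injured cell might conceivably survive with its promoter silenced, although that seems a remote possibility across a whole group of animals. Her check also covers a more plausible escape, in which the processes persist and keep signalling after the cell body is destroyed. She operates early, giving them time to degenerate, and looks for them explicitly.

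What about hitting something else? The head ganglia are crowded, but she has one fluorescent target, confirmed by Nomarski optics, and a properly focused pulse does very local damage. Nor do I see a route by which the label would spread the injury, since it is a soluble protein confined to that cell. An occasional damaged neighbour remains a risk, though hardly one likely to produce a consistent dependence on diet. Anaesthesia and mounting are matched in the siblings, while coding and independent days deal with scoring bias and daily variation.

That leaves interpretation. I know from the biology of this animal that ASER is a major salt sensor, so removing it could weaken chemotaxis on both diets, and other neurons may partly compensate. This affects how she describes the outcome, but her four groups already show both baseline performance and any change in the diet effect.

None of these objections gives me a reason to alter the procedure. I am confident she should go ahead as proposed.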